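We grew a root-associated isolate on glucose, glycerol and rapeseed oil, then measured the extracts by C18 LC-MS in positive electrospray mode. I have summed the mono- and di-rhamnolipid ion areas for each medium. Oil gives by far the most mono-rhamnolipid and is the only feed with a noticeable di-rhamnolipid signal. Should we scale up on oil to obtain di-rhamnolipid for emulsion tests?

Confirm that the di-rhamnolipid has its own chromatographic peak before scaling up. Mono-rhamnolipids can apparently pick up rhamnose during ionization, so your richest extract might simply generate the most artifact. Overlay same-chain pairs 146.0579 Da apart, using a gradient that separates the standards. Genuine di-rhamnolipid normally emerges earlier. A faint signal exactly tracking the mono peak should be excluded from your di totals and never presumed to be the parent. Evidence for this effect is narrow, so inject equally concentrated pure mono-rhamnolipid as a check. Then rank the feeds using only resolved di-rhamnolipid peaks.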